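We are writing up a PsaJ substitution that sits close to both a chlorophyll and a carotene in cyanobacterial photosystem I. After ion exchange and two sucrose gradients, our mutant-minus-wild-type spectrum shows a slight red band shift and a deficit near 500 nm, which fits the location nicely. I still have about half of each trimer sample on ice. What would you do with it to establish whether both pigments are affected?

I would spend it on one more gradient for both strains. However well the location fits, extra loose carotenoid in your wild type would give the same deficit, and your present subtraction cannot distinguish the two explanations.

Dilute each sample twofold into sucrose-free buffer (30 mM Tricine-NaOH pH 8, 75 mM NaCl, 0.05% dodecyl maltoside). Layer onto 10–30% sucrose in the same buffer and centrifuge together for 12 hours at 240,000 × g. Harvest the trimers and repeat your original measurement. Assuming the chlorophyll only shifts, normalize all baseline-corrected spectra to equal areas over 550–750 nm. Now view the earlier and later differences on shared axes.

Check first that the red shift is unchanged, since otherwise you may have damage or free chlorophyll. A 500 nm deficit that persists beyond wild-type variability supports carotene loss, which you should verify by analysing pigments in these trimers. One that vanishes points to loose pigment. One that weakens needs a further spin, as experience with this test is limited. Show both stages in the paper.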